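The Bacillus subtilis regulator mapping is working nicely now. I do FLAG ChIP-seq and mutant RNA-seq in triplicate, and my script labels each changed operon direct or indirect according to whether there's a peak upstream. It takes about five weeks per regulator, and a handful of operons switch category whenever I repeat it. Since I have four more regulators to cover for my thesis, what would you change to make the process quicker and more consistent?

I would run the four remaining regulators in parallel and give the script an uncertain category. The switching operons probably sit near a cutoff, which you can confirm by checking whether their peak or expression call changes between runs.

1. Build and check all the strains together, confirming that each FLAG fusion is functional.
2. Keep the triplicates, but harvest ChIP and RNA samples on the same days at matched OD. Include every strain in each replicate batch, sharing wild-type and untagged controls wherever growth conditions match.
3. Sequence everything together. About 5 million reads per ChIP and 10 million per rRNA-depleted RNA sample is ample.
4. Fix the criteria in one pipeline. I would require a peak in two of three replicates, its summit between 300 bp upstream and 100 bp downstream of the transcription start, and a twofold change at an adjusted p below 0.05.
5. Report likely direct, likely indirect, bound only and uncertain. ChIP can miss occupied sites even on repeats, so scan that window for motifs regardless of peaks. Changed operons with a motif but no peak stay uncertain, since motifs also occur by chance. Reserve likely indirect for those with neither. Flag divergent promoters, where one peak could serve either operon.

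Test the rules on your existing repeats first. Miss rates for your regulators are unknown, so check how many established targets your peaks recover. Then settle important borderline cases by qPCR or a promoter mutation rather than another full run, choosing mutation where there is a motif but no peak.

If a deletion alters growth or sporulation, induce the regulator and sample after 10 to 15 minutes instead. That favors direct responses, though it costs another strain.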